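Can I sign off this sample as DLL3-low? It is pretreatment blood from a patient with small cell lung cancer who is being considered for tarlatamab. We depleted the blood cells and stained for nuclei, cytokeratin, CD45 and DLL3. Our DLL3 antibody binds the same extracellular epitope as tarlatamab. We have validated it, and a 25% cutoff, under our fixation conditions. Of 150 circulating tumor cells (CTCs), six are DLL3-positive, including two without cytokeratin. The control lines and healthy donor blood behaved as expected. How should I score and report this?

Best answer: Yes, you can report it as DLL3-low.

The first thing I check with a low score is where the antibody binds. Some diagnostic antibodies recognize DLL3's cytoplasmic tail. Limited evidence suggests that altered splicing can remove that epitope while sparing the drug's binding site, so plentiful CTCs look negative although the tumor can respond. Control lines give no warning, because they do not reveal the patient's splicing. With such an antibody, you would report "cytoplasmic epitope not detected" and examine the extracellular domain and the transcript before going further.

Your antibody shares tarlatamab's epitope, so a changed tail cannot create that mismatch. You do not need a second stain or tail sequencing. Score the sample in the usual way.

1. Confirm that the positivity threshold was set against healthy donor blood processed like the patient's sample.
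2. Count the nucleated, CD45-negative cells that meet your CTC criteria, including those with DLL3 as their only tumor marker. You were right to keep the two without cytokeratin, since DLL3-positive CTCs often lack epithelial staining.
3. Divide the DLL3-positive CTCs by all CTCs. Here, 6/150 is 4%.
4. Compare that fraction with your validated cutoff. It is well below 25%.
5. Write: "DLL3-low. The extracellular epitope bound by tarlatamab was detected on 6 of 150 CTCs (4%)."

Add the ordinary limitations, which are that expression below the detection limit would be missed and that a blood draw may not represent every tumor site. A low score is unfavorable for benefit on average, although the clinical evidence for CTC scoring is still thin. The oncologist should weigh it with the rest of the case and should not exclude the patient from treatment on this stain alone.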